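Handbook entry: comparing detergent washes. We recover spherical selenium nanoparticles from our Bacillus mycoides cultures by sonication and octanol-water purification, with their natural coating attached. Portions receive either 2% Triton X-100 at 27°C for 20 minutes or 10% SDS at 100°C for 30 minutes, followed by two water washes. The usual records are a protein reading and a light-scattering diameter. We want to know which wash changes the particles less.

These readings arise from two different events: molecules leave the cap, and particles stick together. One does not predict the other. Triton removes less of the lipid-rich cap than boiling SDS, yet it can cause more aggregation. SDS removes most protein, while diameter may stay similar or rise with cap loss, even within one strain. Nobody knows why.

1. Divide three independent batches into untreated, Triton and SDS portions, including SDS boiled for 0, 10 and 30 minutes to reveal stepwise growth. Purify and wash them identically, and measure in triplicate.
2. Pellet and resuspend the particles. Assay supernatants separately so that detached material is not counted as cap.
3. Measure carbohydrate directly on particles with phenol-sulfuric acid at 490 nm, because stripping misses tightly bound material. Selenium interferes, so add chemically made selenium nanoparticles to the sugar standards to match each sample's background.
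4. Spot particles on filter paper, rinse in methanol, stain with Coomassie and destain. Read eluted dye at 595 nm against albumin to quantify retained protein.
5. Extract lipid with 2:1 chloroform:methanol, since protein alone misses much of the cap. Run sulfo-phospho-vanillin at 540 nm against oleic acid. Saturated fatty acids go undetected.
6. Express each component per milligram of dry particles to allow for unequal recovery. The fraction removed is 1 − treated/untreated.
7. Measure diameter, polydispersity and zeta potential in water for every portion. This matters most, because composition cannot reveal clumping. A larger diameter suggests aggregation, but an unchanged one does not prove an intact cap.
8. Inspect several electron microscopy fields, since clusters coexist with single particles and high polydispersity makes light-scattering diameters unreliable.

The evidence is narrow and other laboratories report mixed results, so confirm the direction and size of each effect on our batches before choosing a wash.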